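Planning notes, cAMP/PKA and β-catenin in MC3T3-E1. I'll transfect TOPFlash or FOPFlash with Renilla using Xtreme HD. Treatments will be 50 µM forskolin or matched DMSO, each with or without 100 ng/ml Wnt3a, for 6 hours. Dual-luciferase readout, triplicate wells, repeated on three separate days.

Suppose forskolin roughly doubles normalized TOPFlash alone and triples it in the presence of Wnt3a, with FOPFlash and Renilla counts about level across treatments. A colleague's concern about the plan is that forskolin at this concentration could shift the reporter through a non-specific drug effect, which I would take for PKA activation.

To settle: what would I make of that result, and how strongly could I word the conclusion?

The colleague's concern has a reasonable basis, since 50 µM is a high, though commonly used, concentration at which forskolin also affects glucose transporters and some ion channels. To explain the result, however, such an effect would have to raise TOPFlash two- to threefold while leaving both controls unchanged. FOPFlash has the same luciferase and backbone with mutated TCF sites, so a general change in transcription, translation or enzyme stability should move it too, provided its counts are above background. Level Renilla excludes a shrinking denominator and argues against substantial toxicity, and the solvent is matched. An off-target action selective for TCF signalling remains possible, but it is much less likely than forskolin's strong, direct stimulation of adenylyl cyclase.

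A separate question is whether cAMP acts through PKA, since it also activates Epac. PKA is the leading candidate because it can phosphorylate β-catenin and inhibit GSK3β, but none of these treatments distinguishes the two effectors. This limits the mechanistic wording without weakening the reporter result.

The result should therefore be read as a real increase in TCF-dependent transcription. Suitable wording would be: “Forskolin increased TCF/LEF reporter activity about twofold and enhanced Wnt3a-stimulated activity about threefold in MC3T3-E1 cells, consistent with cAMP/PKA signalling promoting β-catenin-dependent transcription.” This takes the tripling as relative to Wnt3a plus DMSO. Calling the effect PKA-dependent would require showing that PKI or catalytic-subunit knockdown removes it. If the colleague wants a direct test, 50 µM 1,9-dideoxyforskolin, which shares several off-target actions but does not activate the cyclase, would be expected to leave TOPFlash unchanged.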